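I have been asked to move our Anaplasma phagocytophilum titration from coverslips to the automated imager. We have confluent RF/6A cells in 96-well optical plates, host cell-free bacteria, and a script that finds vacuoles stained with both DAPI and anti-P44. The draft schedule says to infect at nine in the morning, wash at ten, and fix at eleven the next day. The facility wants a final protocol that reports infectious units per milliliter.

That schedule fixes at 26 h, but vacuoles start releasing bacteria at about 18 h. My script would miss emptied vacuoles and might score small secondary ones, leaving counts roughly fourfold low. Extra images cannot repair that, and the factor is too rough to use as a correction.

Release needs bacterial protein synthesis, so I can stop it with chloramphenicol. I will infect at five in the afternoon with fresh, duplicate twofold dilutions, spin at 1,000 × g for 3 min, and incubate for 1 h. After two warm washes, the cells get antibiotic-free medium. At 16 h, every well gets 105 µM chloramphenicol, which stays until I fix at 24 h in ice-cold methanol for 10 min.

The script should multiply mean vacuoles per image by the well-to-image area ratio and the fold dilution, then divide by milliliters inoculated. I will use uncrowded wells whose counts halve with dilution.

These timings rest on one strain. If ours differs, I will transfer hourly supernatants onto fresh cells and schedule the drug two hours before release begins.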